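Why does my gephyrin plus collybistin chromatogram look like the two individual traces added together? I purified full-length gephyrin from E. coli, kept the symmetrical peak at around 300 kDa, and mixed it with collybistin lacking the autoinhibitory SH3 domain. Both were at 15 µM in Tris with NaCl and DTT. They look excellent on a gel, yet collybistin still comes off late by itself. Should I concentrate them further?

Change the gephyrin fraction before the concentration. You kept trimers, and deleting SH3 is insufficient to make them form a column-stable complex. The likely obstacle is suppressed dimerization of their E domains. Weak binding may still occur and fall apart during the run.

Look on your preparative trace for earlier material near 1.2 MDa. It is easily mistaken for junk, but those higher oligomers assemble with collybistin into a void species, apparently over 5 MDa. If you suspect they are denatured, check receptor-loop binding or molybdenum cofactor synthesis.

If you discarded them, brain lipid should get a similar yield from your trimers. Using oligomers and lipid together works best. Solubilize dried Folch fraction I in buffer with 1% dodecyl maltoside, then mix lipid and both proteins at roughly 17 µM each. Chill on ice for 30 minutes and centrifuge. Run Superose 6 in reducing Tris at pH 7.5 containing 150 mM NaCl and 0.01% of the detergent.

Check the void for both bands, and inject each protein separately with lipid, because micelles alone alter where collybistin elutes.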